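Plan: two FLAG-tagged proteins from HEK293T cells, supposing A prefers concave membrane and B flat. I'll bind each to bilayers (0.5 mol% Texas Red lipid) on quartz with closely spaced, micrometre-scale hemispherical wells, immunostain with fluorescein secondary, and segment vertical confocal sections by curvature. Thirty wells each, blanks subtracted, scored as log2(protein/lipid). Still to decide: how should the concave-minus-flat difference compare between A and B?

The quartz does more than shape your bilayer, since it also refracts light and presents membrane at different angles to an axially elongated focus. Dividing by Texas Red removes most of the resulting differences in sampled area and collection efficiency. Some bias can remain, because the two colours focus slightly differently and a membrane-oriented dye responds to polarisation differently from fluorescein on a flexible antibody. That could make flat regions look modestly favoured for any protein. However, A and B share the substrate and labels, so a multiplicative bias becomes the same additive log2 offset and cancels between them. Blank subtraction alone would not remove it.

The antibodies can also cluster their targets, and washing can strip weakly bound protein. Both could change the size of a preference, but reversing the order would require a strong effect specific to both protein and shape. That is unlikely with the same tag and staining, and antibodies of roughly 10 to 15 nm enter micrometre wells freely. Keep the protein and staining buffers detergent-free and the surface submerged, so that the bilayer survives.

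Finally, closely spaced wells leave convex rims that can blur into the segments you call flat. This alters the reference, but a concave-preferring A should still score higher inside wells. B's contrast could shrink if it also avoids rims, without reversing the comparison. Use the same curvature limits for both and exclude the rims from the flat class.

For each well, calculate mean log2(protein/lipid) in concave segments minus that in flat segments. This difference should be larger for A than for B, with A expected to be positive and B negative, or near zero if its preference is weak. The A-minus-B contrast is the most secure result, because a shared optical offset could shift both individual values. A contrast of 1 would mean that A's concave-to-flat enrichment is twice B's.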